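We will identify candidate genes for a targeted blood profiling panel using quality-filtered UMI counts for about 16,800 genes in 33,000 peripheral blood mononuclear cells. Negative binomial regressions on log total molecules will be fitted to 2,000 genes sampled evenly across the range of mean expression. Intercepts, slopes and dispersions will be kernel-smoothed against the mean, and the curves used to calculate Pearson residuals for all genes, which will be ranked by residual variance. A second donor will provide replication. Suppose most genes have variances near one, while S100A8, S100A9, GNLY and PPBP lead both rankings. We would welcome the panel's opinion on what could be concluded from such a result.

The detail that draws attention is that curves learned from 2,000 genes supply the residuals for all 16,800. If those curves were wrong over some range of expression, genes in that range would have inflated or deflated variances and could move in the ranking.

For that to happen, the sample would have to leave part of the range poorly covered, or a few unusual genes would have to dominate the fit. Here the genes are sampled evenly across mean expression, each regression draws on 33,000 cells, and only three smooth, one-dimensional curves are being estimated. Two thousand points are ample for that, and smoothing limits the influence of any single gene. Fitting every gene might swap near ties, but would not displace strong leaders. Residual variances near one for most genes also indicate that the model describes the background well. The subsampling is sound.

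The result would therefore mean that most genes vary about as much as expected from sequencing depth and the dispersion typical of their abundance, while the four leaders vary far more, in both donors. Their identities make biological sense. S100A8 and S100A9 are abundant in classical monocytes, GNLY in natural killer and cytotoxic T cells, and PPBP in platelets, which commonly accompany mononuclear preparations. Each is highly expressed in a minority of cells and nearly absent from the rest, which is exactly the pattern that produces a large residual variance.

The applicants could conclude that the method recovers reproducible markers of blood cell populations and that all four are good candidates for profiling them. S100A8 and S100A9 report largely the same population, so one may suffice if space is limited, and markers further down the list should be included to cover B cells, other T cells and dendritic cells. We support the analysis as proposed.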